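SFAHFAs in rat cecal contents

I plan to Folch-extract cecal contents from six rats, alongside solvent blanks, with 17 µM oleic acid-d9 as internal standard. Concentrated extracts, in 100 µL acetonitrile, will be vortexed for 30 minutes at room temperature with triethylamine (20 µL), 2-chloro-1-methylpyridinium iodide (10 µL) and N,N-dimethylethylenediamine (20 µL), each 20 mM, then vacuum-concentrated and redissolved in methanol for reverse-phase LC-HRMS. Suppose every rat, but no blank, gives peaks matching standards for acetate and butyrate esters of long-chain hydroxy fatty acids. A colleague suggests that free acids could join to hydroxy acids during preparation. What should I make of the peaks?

Let's start in the cecum, where we have abundant acetate and butyrate alongside hydroxy fatty acids. Our pyridinium reagent can make esters, so the colleague's route is chemically possible. Solvent blanks cannot test it because they lack the precursors, and standards establish identity without telling us when the bond formed.

Now we follow those precursors. In an unacidified Folch extraction, acetate and butyrate are mostly ionised and enter the upper aqueous phase, while long-chain hydroxy acids and existing esters favour chloroform. Uncatalysed esterification is very slow, and methanol vastly outnumbers the hydroxy acids anyway. Concentration then removes much of the volatile free acid that came across, so only a small fraction reaches the reaction.

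There we have 200 nmol of activator and 400 nmol each of diamine and triethylamine in 150 µL. An activated acetate can meet either a primary amine at about 2.7 mM or a scarcer, far less nucleophilic secondary alcohol. It will overwhelmingly become the amide, and because amine exceeds activator twofold, coupling cannot exhaust it, even during vacuum concentration. For esterification to compete, we would need enough acid carryover to protonate nearly all the amine, which is unlikely after partitioning and drying. A trace yield would matter only if the ester peaks were minute beside their parent hydroxy acids.

We can also lose real esters through incomplete labelling or slight cleavage, which oleic acid-d9 will only partly track. That affects amounts but cannot create peaks.

We should therefore read the peaks as most likely genuine acetate and butyrate esters present in the cecal contents. To answer the colleague directly, we can add carbon-13 acetate and butyrate at cecal concentrations to an aliquot as the extraction solvent goes in. We expect little or no labelled ester, with the unlabelled peaks unchanged.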